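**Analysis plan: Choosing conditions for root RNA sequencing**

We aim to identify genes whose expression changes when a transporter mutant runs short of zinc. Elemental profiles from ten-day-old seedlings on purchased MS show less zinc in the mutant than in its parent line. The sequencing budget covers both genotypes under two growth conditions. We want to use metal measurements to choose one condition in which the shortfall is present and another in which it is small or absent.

Seedling metal content depends on the medium's chelators, and genotypes can respond to them unequally. Purchased MS may supply about 50 µM citrate beyond the standard formula, enough to decrease iron and expose a zinc difference. We could therefore mistake iron responses for zinc responses.

Before sequencing, we will assemble MS from its component salts, supplement it with 0, 50 or 100 µM citrate at equal pH, and measure both metals in age-matched plants. Support for this effect is sparse, so we will sequence contrasting citrate levels only if the mutant-to-parent zinc ratio changes, interpreting expression alongside iron.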